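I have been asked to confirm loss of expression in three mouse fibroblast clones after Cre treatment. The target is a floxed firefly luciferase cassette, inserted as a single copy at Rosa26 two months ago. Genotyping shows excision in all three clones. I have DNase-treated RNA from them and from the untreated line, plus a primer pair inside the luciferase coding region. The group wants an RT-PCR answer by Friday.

Could anything else supply my primer sites? A true knockout can keep its band when a transcribed retrocopy, an mRNA reinserted elsewhere as DNA, survives the deletion. For a native mouse gene, I would search for those first. But luciferase is foreign and has only just arrived, in one copy, so these cells inherited no retrocopies of it.

I will run ordinary RT-PCR with water, no-RT and housekeeping controls, using untreated cells as the positive. I expect blank luciferase lanes from the clones and will read them as loss of expression.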